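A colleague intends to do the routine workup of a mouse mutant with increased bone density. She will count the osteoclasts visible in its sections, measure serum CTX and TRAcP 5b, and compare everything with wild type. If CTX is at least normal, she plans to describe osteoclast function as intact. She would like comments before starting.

Dense-boned mice can have more than double the normal CTX while their osteoclasts remove hardly any mineral in culture. Her rule could therefore overlook a severe defect. Normalizing to TRAcP 5b may not help, as TRAP secretion might fail too. She should differentiate equal numbers of mutant and wild-type precursors on bone slices, using spleens throughout if the marrow is filled with bone, and compare pit volume per osteoclast. This measures function directly, though its diagnostic accuracy against CTX is untested. If only the controls resorb well, she should call the mutant osteoclasts defective.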